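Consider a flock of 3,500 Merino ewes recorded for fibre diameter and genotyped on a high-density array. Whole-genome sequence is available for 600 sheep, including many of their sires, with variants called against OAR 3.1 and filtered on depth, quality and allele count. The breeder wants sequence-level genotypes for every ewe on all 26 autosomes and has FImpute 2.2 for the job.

The usual approach submits every filtered variant, but a few megabases with dense sequence variants and sparse array markers can make FImpute abort a whole chromosome. First count both in 1-Mb windows and compare them with the chromosome's medians. Here, remove chromosome 10 at 70–74 Mb from the reference, targets and map, then renumber the markers. Evidence for that failure is limited, so check your own counts. Exclude other such regions only if they block a run. Flag the rest, because they tend to impute poorly even when the program finishes.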